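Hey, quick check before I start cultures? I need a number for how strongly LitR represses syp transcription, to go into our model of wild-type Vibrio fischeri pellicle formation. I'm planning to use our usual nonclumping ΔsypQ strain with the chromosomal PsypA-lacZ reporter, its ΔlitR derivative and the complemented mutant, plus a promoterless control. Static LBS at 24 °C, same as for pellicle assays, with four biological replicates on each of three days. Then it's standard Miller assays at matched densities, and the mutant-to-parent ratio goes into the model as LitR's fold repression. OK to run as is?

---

The ratio has to describe LitR in cells that build a pellicle, so both the assay and the strain background matter. The assay looks sound. The promoterless control shows whether the parent signal is far enough above background to serve as a denominator, complementation ties the effect to litR, and matched densities limit differences in quorum signaling. Medium and temperature match the pellicle assays, and three days of replication should capture ordinary variation.

The harder issue is ΔsypQ. Deleting a structural gene prevents clumping and makes optical density trustworthy, and since SypQ is a glycosyltransferase acting downstream of transcription, it would normally be treated as neutral. That assumes, however, that making the polysaccharide has no influence on the promoter.

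In static culture, this assumption is doubtful. Cells in a pellicle are packed together near the air, whereas nonclumping cells experience different oxygen levels and local autoinducer concentrations. LitR is itself controlled by quorum sensing, so its activity could differ between those settings. Interrupting polysaccharide assembly might also alter envelope signals feeding into syp regulation. Such effects need not cancel in the ratio, because losing LitR can change matrix production only when the pathway is intact. Every planned control shares the deletion, so none would reveal the discrepancy.

The experiment should therefore give a reliable number for ΔsypQ cells, with a real risk that it misstates repression in the wild type. The size and direction of any error are uncertain, but it would pass directly into the model.

Before adopting the number, run the reporter in a sypQ-intact parent and its ΔlitR derivative alongside the planned strains. Harvest and homogenize whole cultures, pellicle included, and normalize all strains to total protein, since clumps compromise optical density. If the ratios agree, the ΔsypQ value is usable. Otherwise, the model should be fitted to the ratio from the intact background.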